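A hasty reader sees a fluorescent band where genomic DNA runs and concludes that the DNA has taken up its label. Yet impurities in the dye stock can travel to that very spot, inflating an estimate of DNA damage. A reaction containing no DNA exposes them. A gel reports how far something moved, and different things can move equally far.

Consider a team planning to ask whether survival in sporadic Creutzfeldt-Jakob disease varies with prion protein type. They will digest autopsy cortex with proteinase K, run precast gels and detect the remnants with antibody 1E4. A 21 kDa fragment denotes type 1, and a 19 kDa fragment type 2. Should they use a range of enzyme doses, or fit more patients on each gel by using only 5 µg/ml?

Again, a place on a gel is being asked to certify an identity, so any other occupant will be counted as the expected one. The type 2 fragment corresponds to the labeled DNA. The intruder is a 19 kDa band that 1E4 can reveal in mildly digested type 1 brain, or in brain whose abnormal protein is mostly protease-sensitive. Probably the antibody favors a short, easily destroyed fragment. Few brains have been examined, but any such error would move patients into the type 2 group and distort the survival comparison.

Surprisingly, then, too little digestion can make the fragment look smaller, and a 1E4 blot at 5–10 µg/ml establishes no type. Dye impurities come out on a spin column, whereas this band calls for more enzyme. The team should digest for an hour at 37 °C with 0, 5, 10, 25, 50 and 100 µg/ml, alongside known types and unaffected brain. They should classify each patient by the band that survives above 25 µg/ml, at doses where the known types read correctly and the unaffected brain is blank.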